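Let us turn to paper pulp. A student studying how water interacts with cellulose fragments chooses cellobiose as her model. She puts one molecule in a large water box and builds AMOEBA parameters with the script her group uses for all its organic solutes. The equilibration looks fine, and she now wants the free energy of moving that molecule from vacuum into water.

Before she starts, she should read that script. Such workflows commonly shrink hydroxyl oxygen quadrupoles to 60 or 70 percent, a habit inherited from small alcohols. Those quadrupoles help represent lone pairs, so every hydroxyl then binds water too weakly. Glucose alone falls some 4–6 kcal/mol short of its commonly quoted, though uncertain, hydration free energy, and cellobiose has more hydroxyls to lose from. She should put every oxygen quadrupole back at its full gas-phase value. Remember the price, though. In concentrated solution, diffusion that was already too slow becomes slower still.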